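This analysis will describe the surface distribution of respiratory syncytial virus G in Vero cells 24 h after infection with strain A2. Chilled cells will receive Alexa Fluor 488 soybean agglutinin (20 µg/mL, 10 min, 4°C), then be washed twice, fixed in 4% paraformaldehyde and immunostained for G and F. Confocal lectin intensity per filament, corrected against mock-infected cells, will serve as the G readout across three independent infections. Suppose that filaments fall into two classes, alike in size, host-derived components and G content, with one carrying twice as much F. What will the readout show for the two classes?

Soybean agglutinin reports accessible sugars, so the main question is whether extra F supplies extra binding sites. The lectin prefers terminal N-acetylgalactosamine and binds galactose more weakly. G is mucin-like, with dozens of O-linked glycans that can present these sugars, whereas mature F carries only about three N-linked glycans per protomer, which are generally poor ligands. Mock subtraction would not remove any F contribution, but its size matters. If F supplied a rough 5% of the signal, doubling it would add only 5%. A 1.5-fold difference would require F to supply half the signal in the lower-F class, which is implausible given these glycans. Host glycoconjugates may contribute, but are equal between the classes.

The handling could also alter what is seen. The tetravalent lectin can cross-link its targets, but ten minutes at 4°C strongly limits redistribution and uptake, and the washes remove unbound lectin from both classes alike. Paraformaldehyde then fixes the bound label in place. Because the antibodies arrive afterwards, extra anti-F cannot block lectin binding or capture appreciable free lectin on its own glycans. Bound lectin might mask some G epitopes, but this would affect the antibody channel and leave the lectin readout intact.

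The two classes should therefore show approximately equal corrected lectin intensity per filament, with a ratio near one, while F immunostaining differs by roughly twofold. The readout would correctly indicate similar G content in both.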